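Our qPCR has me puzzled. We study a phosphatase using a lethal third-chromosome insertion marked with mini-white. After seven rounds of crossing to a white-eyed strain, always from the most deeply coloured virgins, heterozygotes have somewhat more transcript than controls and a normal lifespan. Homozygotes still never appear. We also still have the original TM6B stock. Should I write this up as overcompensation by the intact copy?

First establish that the allele is still there. Choosing the deepest colour may have selected an unrecorded second insertion and discarded a paler one in your phosphatase. That other chromosome could also be lethal and could alter expression, so neither observation proves identity.

Amplify across the expected junction, pairing a transposon primer with a flanking gene primer. Alongside it, amplify an internal transposon fragment and an ordinary genomic locus. Test your line, the TM6B stock and the recipient strain.

If your line lacks the junction, repeat the backcross from the original. Compare same-age, same-sex flies each generation, breed every shade separately, and genotype founders after they reproduce. A junction-positive line, including your present one, may contain both insertions, so cross until only one pigmented shade appears and retest.

Then repeat lifespan and qPCR against wild-type siblings, retaining any second-insertion line as a control. Allow about six biological replicates, because a genuine drop may be only a quarter, roughly 0.4 cycles. How often stocks hide extra insertions is uncertain, so let the PCR settle your case.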